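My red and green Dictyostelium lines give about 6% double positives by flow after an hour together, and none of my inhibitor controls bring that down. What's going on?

My best bet is that most of those double positives are two cells counted as one. Dictyostelium cells stick together readily, especially once they begin starving in buffer, and their early adhesion would survive most cytoskeletal inhibitors.

The quickest test is to keep the lines apart for the hour, then mix them on ice just before running. Double positives there point to the measurement. Also put your usual mixture under the microscope, ideally after sorting the double positives, and look for red and green pairs.

For the next run, resuspend in cold phosphate buffer with 10 mM EDTA, pipette well and pass through a 35 to 40 µm strainer. Run at low speed, around 500,000 cells per ml, and gate singlets on scatter area against height or width. If the percentage falls with a fivefold dilution at the cytometer, coincidence or loose clumping is contributing. Pairs are also about as bright as each parent in both channels, whereas real recipients usually gain only a little of the second colour.

Next I'd check spillover and autofluorescence, which would show up in each line run alone. Set compensation and gates with single-colour and unlabelled cells, including drug-treated ones. HL5 loads endosomes with green fluorescence, so an hour or more in low-fluorescence medium beforehand helps.

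If microscopy shows single cells with both colours, consider uptake of debris or shed vesicles, or dye leakage if you use dyes. Give each line the other's cell-free supernatant for an hour to test this. Washing donors more thoroughly and using healthy log-phase cultures should reduce it. Engulfment is less likely if latrunculin was among your inhibitors. Latrunculin doesn't rule out nanotubes, though, because it can induce them in vegetative Dictyostelium. To suppress those, use 50 µM cytochalasin D and check by live imaging that they're gone.

Real transfer is whatever remains above the freshly mixed and supernatant controls, and it should grow over a 0, 30, 60 and 120 minute time course. If that remainder is too small for flow to resolve, score by confocal or imaging cytometry, where you can see that the second colour is inside.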